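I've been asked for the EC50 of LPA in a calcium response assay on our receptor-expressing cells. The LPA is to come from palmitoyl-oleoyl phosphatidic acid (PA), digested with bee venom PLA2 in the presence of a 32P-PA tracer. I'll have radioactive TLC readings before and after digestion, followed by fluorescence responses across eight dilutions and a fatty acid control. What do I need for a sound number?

The EC50 can only be as good as my stock concentration. If I assign that from PA consumed and some became another lipid, every dose is overstated and LPA looks weaker than it is. So I'll count the recovered LPA itself and divide by the PA's specific activity, corrected for decay.

I also need to know what else the cells will receive. This enzyme's digests of fluorescent, ether-linked PA can include material running as monoglyceride, though that isn't established for my substrate. Having no phosphate, it would escape the tracer, and my fatty acid wells wouldn't cover it.

I'll therefore pilot unlabelled PA with and without enzyme under the batch conditions. Both extracts go on a plate with the smallest monoglyceride load I'd care about, developed in about 60:40:1 hexane/diethyl ether/acetic acid and stained with primuline. Once I can see that standard well off the origin, two clear lanes let me make the dilutions. Two positive lanes mean investigating the PA and my handling. A positive digest alone means purifying and remeasuring the LPA before fitting any curve.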